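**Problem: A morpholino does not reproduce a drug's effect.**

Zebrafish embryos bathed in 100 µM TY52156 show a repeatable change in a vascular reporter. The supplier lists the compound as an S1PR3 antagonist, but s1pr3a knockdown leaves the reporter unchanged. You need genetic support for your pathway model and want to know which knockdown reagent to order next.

**Likely cause:** The mammalian label pointed to the wrong gene. In zebrafish, this dose appears selective for S1pr1.

**Remedy:** That assignment rests only on phenotypes, so verify it before ordering. Inject separate one-cell batches with s1pr1, s1pr2, s1pr3a or s1pr5a mRNA. Give TY52156 or vehicle between 5.5 and 24 hours post fertilization, then see which overexpression defect becomes rarer. Target that receptor's gene, probably s1pr1.

**Caution:** Switching drugs by label will not settle this. At 50 µM, VPC23019 seems to inhibit all four receptors, while JTE013 does not rescue excess S1pr2.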